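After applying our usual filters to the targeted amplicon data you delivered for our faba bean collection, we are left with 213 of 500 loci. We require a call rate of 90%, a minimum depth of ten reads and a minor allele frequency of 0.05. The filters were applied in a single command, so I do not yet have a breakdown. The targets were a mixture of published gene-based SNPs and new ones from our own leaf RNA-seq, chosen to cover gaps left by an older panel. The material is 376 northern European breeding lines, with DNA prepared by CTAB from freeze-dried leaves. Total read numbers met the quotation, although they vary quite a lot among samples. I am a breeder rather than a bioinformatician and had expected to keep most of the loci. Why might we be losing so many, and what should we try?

My best bet is uneven coverage, since just 38 poorly sequenced lines can push a locus below your 90% call rate. Run each filter separately, or ask us to, to distinguish these causes:

- Weak samples fail across most loci. Mask calls below ten reads, remove lines missing over 30%, then filter loci.
- Weak amplicons fail even in good samples. If RNA-seq targets dominate, check primers against the faba bean genome for introns and repeats, then redesign.
- Rare alleles fail only the frequency filter, as published SNPs may barely vary in northern European material. A 0.01 cutoff is reasonable for diversity work.

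For highly inbred lines, five reads is usually adequate, although you will miss some heterozygotes. If many lines remain weak, clean up their DNA, normalise by fluorescence and resequence those.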